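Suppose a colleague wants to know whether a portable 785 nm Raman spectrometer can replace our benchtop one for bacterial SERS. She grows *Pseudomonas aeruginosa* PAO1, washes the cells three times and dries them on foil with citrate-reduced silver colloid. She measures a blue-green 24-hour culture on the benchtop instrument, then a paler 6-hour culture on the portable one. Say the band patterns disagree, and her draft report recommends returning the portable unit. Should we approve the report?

Send it back, because she changed the culture age along with the instrument. In PAO1 prepared this way, the pigment pyocyanin dominates the spectrum at 6 hours despite washing, yet is insignificant at 3 and 24 hours. The deeply coloured broth is no sign that its cells will show pigment bands. Two sound instruments could therefore disagree on her samples.

She should use one harvest time, with 6 hours a sensible choice, and adjust each harvest to an optical density of 0.3, since density can also change the pattern. She should then read drops from the same preparation on both instruments.

Three references belong beside the cells: a pyocyanin standard on her colloid, blank colloid and the last wash. For the wash, she should filter it at 0.22 µm, mix 60 µL with 80 µL of colloid and dry it like the cells. Pigment bands found only with cells are cell-associated. If the wash has them too, she should wash more and retest.

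Judge the portable unit on those matched samples.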